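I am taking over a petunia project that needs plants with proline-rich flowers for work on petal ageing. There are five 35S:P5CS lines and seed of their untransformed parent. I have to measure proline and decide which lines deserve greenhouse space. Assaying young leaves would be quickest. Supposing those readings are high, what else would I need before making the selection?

I need readings from the flowers themselves, because a constitutive promoter does not guarantee the product in every organ at every age.

The case I have in mind is 35S:P5CS2 in Col-0 Arabidopsis homozygous for *p5cs1* and heterozygous for *p5cs2*. Proline there can be high before flowering, but it is low in the inflorescences under normal watering. Mild salt restores it to about the unstressed wild-type level, probably by relieving silencing of the transgene. Selecting those plants on leaves would mislead me, and rejecting them on flowers would waste usable lines.

That benefit is not established for petunia, so here salt is something to try if the flowers fall short. I will work in this order.

1. I will grow all five lines beside their untransformed parent with normal watering, and keep them through flowering whatever the leaves show.
2. I will measure proline in flowering shoots at a matched stage and compare each line with the parent. This is the comparison that decides what happens next.
3. Any line that already has clearly more floral proline than the parent will stay on plain water.
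4. Before rejecting any other line, I will give a few of its plants the Arabidopsis regime of 100 mM NaCl twice weekly, from the onset of flowering until the test ends. I will reserve some younger plants so that I can start on time.
5. I will treat parent plants identically and leave some of each genotype on plain water. Then I will repeat the floral assay. An equal rise in the parent would give me no reason to credit the transgene.

The cost of this treatment to growth and yield is also unsettled, so I will note how the treated plants fare. My first move is to sow the parent and all five lines together and book the assay for flowering time.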